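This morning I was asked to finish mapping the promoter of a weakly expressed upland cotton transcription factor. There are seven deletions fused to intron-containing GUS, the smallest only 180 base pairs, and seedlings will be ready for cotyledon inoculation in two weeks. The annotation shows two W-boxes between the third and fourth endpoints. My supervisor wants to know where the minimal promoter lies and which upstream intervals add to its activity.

Calling a fragment inactive only means something if I could have detected it. With our habitual GV3101, I might simply map the assay's detection limit. LBA4404 should give me something like ten times more GUS here, and four times more than EHA105, so the entire series goes into LBA4404. Those multiples are not firmly established, so I will first check the full-length and smallest fragments against background on days three to five.

I will suspend cells at OD600 0.8–1.0 in half-strength MS, pH 5.8, containing 3% sucrose and 165 µM acetosyringone, then degas and add 0.01% Tween 20. The additives were worked out for EHA105, so my pilot must confirm them. Each construct gets at least three seedlings, with protein-normalized rates corrected against promoterless LBA4404.

The W-box interval bothers me. My chosen strain aggravates the wound response, and Silwet L-77 would add to it. A drop there might only reflect lost responsiveness to infection. I will track GhWRKY40 against GhUBQ7 and repeat deletions three and four in EHA105 with Tween before believing it.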